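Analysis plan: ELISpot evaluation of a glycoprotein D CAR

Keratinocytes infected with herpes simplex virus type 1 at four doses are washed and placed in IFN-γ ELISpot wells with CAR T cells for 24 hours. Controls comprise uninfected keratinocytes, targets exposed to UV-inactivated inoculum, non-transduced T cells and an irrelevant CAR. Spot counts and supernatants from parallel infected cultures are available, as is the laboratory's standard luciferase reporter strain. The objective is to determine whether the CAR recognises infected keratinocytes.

Glycoprotein D sits on the virion envelope as well as the infected cell, and a spot looks the same whichever source triggered it. Progeny virions emerge after washing and are absent from the UV control. A dose trend with clean controls therefore cannot meet the objective. Direct activation by particles is untested for this CAR, so it will be examined first.

1. We will plate 50,000 T cells without keratinocytes, adding no virus or purified virions at 0.5–8 infectious units per cell for 24 hours. All three T cell populations will be tested, with anti-CD3/CD28 as the positive control. If spots merge, cell numbers will be reduced across all arms. Virus-induced spots confined to the specific CAR will indicate virion recognition.

2. We will measure supernatant genomes by qPCR at every infection dose and compare cocultures with genome-matched virion wells. Comparable counts will mean that particles could account for the signal. Counts will not be subtracted, because additivity cannot be assumed.

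3. We will select the coculture day by staining unpermeabilised keratinocytes, since permeabilisation also reveals antigen the CAR cannot reach.

4. After six hours of coculture with reporter-infected targets, we will divide supernatant luciferase by that from infected wells lacking T cells. A ratio above the non-transduced control will indicate recent lysis. Virus-free targets expressing glycoprotein D will separately test triggering by cell-bound antigen.

5. Any fall in viral load will be followed up by transferring cell-free supernatant to other infected cells, with and without cytokine-neutralising antibodies, because cytokines can inhibit virus without killing.

6. Targets bearing an unrelated antigen will be tested with its matching CAR across doses to detect suppression by infection.

Infected-cell recognition will be claimed only with surface staining and specific lysis. If virions activate the CAR, coculture spots will be attributed to cell-associated antigen, virion-associated antigen or both.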